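A guide placed just beside its target can be too far away. That's from my reading on an editor, inactive LwaCas13a joined to part of ALKBH5, that erases RNA methyl marks. Other editors work at a distance, but this one needs its guide over the mark, possibly because it binds RNA weakly. What passed for a general rule belonged to the constructs first tried.

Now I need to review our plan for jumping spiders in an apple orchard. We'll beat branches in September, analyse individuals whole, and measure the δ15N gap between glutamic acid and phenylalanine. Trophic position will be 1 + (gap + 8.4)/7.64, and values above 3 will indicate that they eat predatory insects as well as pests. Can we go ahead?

The 7.64‰ step is my equivalent of guide distance: learned elsewhere and assumed to transfer. The analogy can't give me a direction, but sparse feeding evidence does. Spiders appear to add only 1.9‰, so this formula runs about 0.75 low. A spider truly at 3.5 would read 2.75, and I'd miss its appetite for useful insects.

Before we start, I'll separate out the spider's step: TP = 2 + (gap + 8.4 − 1.89)/7.64. The lower steps keep their normal divisor. I'll propagate the spider term's 1.39‰ standard deviation, along with the other errors, before calling anything above 3.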